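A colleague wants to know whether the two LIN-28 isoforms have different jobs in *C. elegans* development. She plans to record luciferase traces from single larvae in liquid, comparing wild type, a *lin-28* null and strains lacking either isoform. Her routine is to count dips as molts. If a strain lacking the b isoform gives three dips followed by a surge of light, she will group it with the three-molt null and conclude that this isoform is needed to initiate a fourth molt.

The proposed grouping could assign the isoform the wrong role. The null simply molts three times, whereas animals lacking only LIN-28b can show a steep rise in place of the fourth dip. In *lin-28; lin-46* double mutants in liquid, that pattern accompanies failed shedding of the pharyngeal cuticle and likely marks an attempted molt. The same anatomy has not been confirmed for the isoform mutant, so she should record suspected defective molts and check.

Why would a faulty molt give more light? The source is unknown, but her comparison depends on what the animals look like and does not require that answer.

She should stop after the rise, recover worms from their wells and pair each with its trace. Using differential interference contrast, she should score attached mouth cuticle, pharyngeal tearing and vulval rupture, since bursting raises the signal too. Controls should be normally dipping animals of that genotype from the same plate, or wild type if none exist.

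I recommend comparing the isoforms on completed and attempted molts separately, counting confirmed shedding failures as defective fourth molts.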